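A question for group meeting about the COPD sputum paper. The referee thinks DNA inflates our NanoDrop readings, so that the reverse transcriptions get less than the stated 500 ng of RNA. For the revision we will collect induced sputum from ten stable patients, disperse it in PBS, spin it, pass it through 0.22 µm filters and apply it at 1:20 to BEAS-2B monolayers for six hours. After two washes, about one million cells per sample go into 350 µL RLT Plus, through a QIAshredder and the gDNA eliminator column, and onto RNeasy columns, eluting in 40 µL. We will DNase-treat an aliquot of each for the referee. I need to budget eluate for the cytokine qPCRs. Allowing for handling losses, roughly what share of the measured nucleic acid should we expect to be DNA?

The NanoDrop cannot distinguish DNA from RNA, so the referee's concern depends on how much DNA gets through the preparation. The Plus kit is designed for cultured cells at about this scale. Using typical values, a million epithelial cells contain 10 to 20 µg of RNA and 6 to 10 µg of DNA, comfortably within its capacity. The QIAshredder reduces viscosity, the eliminator removes the great majority of the genomic DNA, and the RNeasy chemistry further favours RNA.

What differs from an ordinary culture is the sputum. COPD sputum can be rich in neutrophil DNA, and short fragments could pass the filter and might be removed less efficiently than intact genomic DNA. But you aren't extracting sputum. Spinning and filtering remove cells and much of the DNA tangled in mucus, the remainder is diluted twentyfold, and you then discard the medium and wash twice. Even assuming a generous 100 µg/mL in the filtrate and 2 mL of medium, each well would see 10 µg. A tenth of that would have to stay on the monolayer and then entirely escape both columns' selectivity to add 1 µg. That is an unlikely combination.

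Could the exposure destroy enough RNA to make a trace of DNA matter? Sputum nucleases have little access to the RNA in intact cells, RLT inactivates them at lysis, and you expect to harvest about a million cells. The filter also removes essentially all intact bacteria. None of this gives me a reason to depart from the usual performance of the kit.

I would expect roughly 1 to 2% of the measured nucleic acid to be DNA, and I am fairly confident it will be under 5%. Handling losses are a separate matter, because DNase treatment and cleanup can typically lose 10 to 30% of the RNA itself. Run a matched aliquot through the same procedure without enzyme, so that this loss isn't reported as DNA. Assuming a recovered yield of 10 µg, you will have about 250 ng/µL, so budget about 2 µL per 500 ng reverse transcription, with no extra allowance for DNA.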